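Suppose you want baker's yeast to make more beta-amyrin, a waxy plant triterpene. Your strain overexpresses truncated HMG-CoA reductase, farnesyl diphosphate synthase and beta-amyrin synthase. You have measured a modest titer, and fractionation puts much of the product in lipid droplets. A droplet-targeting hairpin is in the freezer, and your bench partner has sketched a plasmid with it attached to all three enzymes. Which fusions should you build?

Only one of those enzymes has an oily substrate: beta-amyrin synthase, which uses oxidosqualene. Anchor it alone first. Droplet surface appears to be limited, so your partner's extra fusions could displace the very enzyme most likely to benefit. Try it facing inward and facing the cytosol, since orientation affects substrate access. Next try the reductase alone, facing the cytosol. Combine fusions only if each helps by itself. Some labs lose yield by co-anchoring and others do not, so always run your combination beside your best single fusion.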